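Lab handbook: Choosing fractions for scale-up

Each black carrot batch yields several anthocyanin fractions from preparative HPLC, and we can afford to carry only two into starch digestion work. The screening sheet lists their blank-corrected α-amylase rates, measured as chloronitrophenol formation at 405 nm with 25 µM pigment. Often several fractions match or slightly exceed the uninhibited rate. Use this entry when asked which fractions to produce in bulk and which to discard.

1. **Keep fractions that look inactive.** Even after HPLC, black carrot pigments can raise apparent product formation enough to hide an inhibitor. Enzyme-free blanks leave this bias in place, and rates above the control are a warning.
2. **Retest by single-injection calorimetry, because heat is independent of color.** Equilibrate about 1 mM substrate (S0) at 37 °C with and without 100 µM fraction. Run a commercial reference inhibitor at the same concentration. Inject enzyme to about 5 nM.
3. **Record until power returns to baseline.** The calculation needs a completed reaction, so adjust the enzyme if necessary.
4. **Convert heat to rates.** Integrate baseline-corrected power P for cumulative heat Q and total heat Qtot. Plot v = S0 × P/Qtot against S = S0 × (1 − Q/Qtot). Lower curves indicate inhibition, provided Qtot resembles the control's.
5. **Repeat at 25 µM.** This separates optical masking from a dose effect. If only heat reveals inhibition, choose the two fractions by calorimetry.
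6. **Verify each batch.** Other groups' experience is mixed, and some fractions may truly be inactive. Acylation alone is no reason to select one.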